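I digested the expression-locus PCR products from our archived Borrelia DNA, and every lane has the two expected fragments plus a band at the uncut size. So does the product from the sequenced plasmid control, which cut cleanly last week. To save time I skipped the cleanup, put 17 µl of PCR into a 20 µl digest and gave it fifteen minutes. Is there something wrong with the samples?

Your samples are probably fine. The plasmid control points to partial digestion, most likely because the reaction was 85% PCR mix, which changes the buffer conditions, and had only fifteen minutes.

1. Column-purify the products and elute in water or 10 mM Tris.
2. Digest 200 to 500 ng in 20 µl with 2 µl of 10× buffer and 5 to 10 units of enzyme, keeping the enzyme below a tenth of the volume.
3. Incubate for an hour at the recommended temperature.
4. Run the control product both cleaned and uncleaned, alongside an undigested lane.

If the cleaned control cuts completely, the shortcut was responsible, and the uncleaned one tells you whether extra time alone is enough. If both remain partial, try fresh enzyme and buffer and check the block temperature.

You can usually still skip cleanup by using only 5 µl of PCR in a 20 to 30 µl digest. If you have no product left, clean up whatever remains of the digests and cut it again.

Only if an individual sample keeps its uncut band once the control cuts fully would I suspect mixed variants or heteroduplexes, and sequence that product.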